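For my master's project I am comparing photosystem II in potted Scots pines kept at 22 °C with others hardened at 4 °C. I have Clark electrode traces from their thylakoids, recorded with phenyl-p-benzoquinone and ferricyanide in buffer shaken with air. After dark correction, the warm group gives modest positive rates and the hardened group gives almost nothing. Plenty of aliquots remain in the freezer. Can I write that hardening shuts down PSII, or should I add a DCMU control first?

Remeasure before you write that. A flat trace can mean that oxygen is being used as fast as it is made. Lit pine thylakoids take up oxygen despite your acceptors, and hardened ones can do so two or three times as fast. Your dark correction misses this entirely. DCMU won't supply a clean blank either, because it stops water oxidation while uptake can carry on.

What fixes it is denying that reaction its oxygen. With buffer and acceptors in the closed chamber, pass nitrogen through until the electrode shows zero. Add your sample with the lamp off. It brings dissolved oxygen along, so leave the gas running for the few seconds needed to reach zero a second time. Then stop the gas, seal the chamber free of bubbles and illuminate straight away for one minute. Do exactly the same for the warm group.

Compare drift-corrected early slopes and one-minute yields per unit chlorophyll. Both remain net figures, as evolved oxygen can be reconsumed. Run aerated aliquots alongside to see how much was masked. A real loss may remain, but expect a smaller one.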